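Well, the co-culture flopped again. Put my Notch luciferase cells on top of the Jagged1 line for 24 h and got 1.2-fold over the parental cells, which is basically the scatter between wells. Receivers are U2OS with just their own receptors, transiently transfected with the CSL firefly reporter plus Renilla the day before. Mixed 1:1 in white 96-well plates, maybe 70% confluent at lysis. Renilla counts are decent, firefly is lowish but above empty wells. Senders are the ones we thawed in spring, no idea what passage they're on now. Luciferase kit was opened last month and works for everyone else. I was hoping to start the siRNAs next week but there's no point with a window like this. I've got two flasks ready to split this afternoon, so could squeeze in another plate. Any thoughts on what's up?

My first suspect is too little receptor in the receivers. Endogenous Notch in U2OS can give a small window, and subconfluent wells will shrink it further. In order, I'd address these:

1. The receivers respond weakly. Cotransfect full-length NOTCH1 or NOTCH2, trying 0, 2 and 10 ng per well, since too much raises the baseline.
2. There isn't enough contact. Use two or three senders per receiver, roughly 10,000 receivers plus 20,000 to 30,000 senders, so the wells are confluent once attached.
3. The senders have lost Jagged1. Save some cells from today's split for flow or a western against the parentals, which may express plenty themselves. If the difference is small, thaw an early vial and restore selection.

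Use this afternoon's cells for a diagnostic plate. Reverse-transfect the receivers today with the receptor doses, plus one set with NICD or Notch ΔE if you can borrow it. Tomorrow, mix them with Jagged1 or parental cells at 1:1 and 1:3, in triplicate. Include a 1:3 set with 10 µM DAPT, matching the DMSO elsewhere. If you have Jagged1-Fc or DLL4-Fc, coat a few wells tonight at about 5 µg/ml for receivers alone, with Fc or IgG controls. Read 24 hours after plating.

If added receptor or more senders opens the window and DAPT closes it, you have your conditions. If coated ligand works but co-culture doesn't, blame the senders. If DAPT lowers both parental and Jagged1 wells substantially, background signalling is hiding the response. If even NICD fails to give a large increase, replace the reporter prep or use one with more CSL sites, because good Renilla only shows that the transfection worked.

I'd hold the siRNAs until you get at least threefold twice. Coated ligand is a good fallback if your targets act in the receivers, and the first thing to try if you need to keep the receptors endogenous. For a large screen, a stable Notch-expressing line will be more consistent.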